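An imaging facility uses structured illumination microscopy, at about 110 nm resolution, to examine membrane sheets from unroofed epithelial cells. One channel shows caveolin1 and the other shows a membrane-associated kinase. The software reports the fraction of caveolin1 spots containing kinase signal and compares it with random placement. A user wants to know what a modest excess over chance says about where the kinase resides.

A caveola has a radius of about 50 nm, and the microscope blurs signal over about 110 nm. Protein on a clathrin rim within roughly 50 + 110 = 160 nm can therefore contribute to its score.

Let f be the fraction of caveolae that close to clathrin, and let N and D be the positive fractions among near and distant caveolae. Total overlap is then:

O = fN + (1 − f)D.

Ignoring background, a purely clathrin-associated protein has D = 0. If, for illustration, f = 0.4 and N = 0.5, then O = 0.2. A true partner with N = D = 0.2 gives the same total. Random placement and uniform membrane controls omit the frequent adjacency of the two structures, so both proteins can pass.

The informative quantity is D, and measuring it requires clathrin as a third color on the same sheet. Score each caveola, measure its distance to a clathrin edge, and calculate N and D. Vary the 160 nm cutoff, which is unvalidated. Accept the kinase as caveolar if it follows caveolae and D exceeds both chance and the value for dynamin2, a clathrin-associated reference.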